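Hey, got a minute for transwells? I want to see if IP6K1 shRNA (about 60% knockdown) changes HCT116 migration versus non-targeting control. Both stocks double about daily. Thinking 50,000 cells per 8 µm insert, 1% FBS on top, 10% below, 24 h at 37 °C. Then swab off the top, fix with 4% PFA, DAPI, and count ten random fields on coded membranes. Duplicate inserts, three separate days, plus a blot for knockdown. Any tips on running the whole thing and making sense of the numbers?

Let's picture the cells under the membrane: we count those that crossed, plus any daughters. Could division fake a migration effect? Both stocks double about daily, so growth should largely cancel. Even a 20% difference in division rate over one full doubling changes counts by only about 15%, and time spent in 1% serum should shrink that. It could blur a tiny effect but couldn't explain a halving.

We also need enough cells to cross, since HCT116 are modest migrators and the serum gradient fades over the day. Both groups face the same gradient, so this mainly costs sensitivity. If control fields are nearly empty, we can coat the underside with collagen or fibronectin for both groups.

So we can run it as planned. We seed well-dispersed, equally viable cells, avoid bubbles under the inserts, swab consistently and check that counted nuclei lie on the lower face. We average fields, then duplicate inserts, and calculate a knockdown-to-control ratio for each day, giving three independent comparisons. A consistent, substantial shift alongside confirmed knockdown supports altered migration, and a rescue or second hairpin would tie it firmly to IP6K1. No shift would mean only that 60% depletion had no detectable effect here.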